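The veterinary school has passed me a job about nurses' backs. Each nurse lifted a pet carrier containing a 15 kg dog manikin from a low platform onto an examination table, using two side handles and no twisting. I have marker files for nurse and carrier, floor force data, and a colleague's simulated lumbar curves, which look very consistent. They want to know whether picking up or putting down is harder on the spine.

These curves were made by giving each hand half the carrier's weight and inertial force as soon as handling began. Nobody measured what the hands felt. In reality the platform unloads gradually and the table takes over gradually, so at both ends the simulation charges the nurse for weight the furniture is supporting. Consistency can't reassure me, since that mistake would repeat every time.

I'll mark the start and finish from the carrier's vertical path, split the interval into quarters, and pull out the early and late peaks separately. Anything in quarter one or four could be overestimated, perhaps by 25%, and nudged towards its end of the lift. The two biases needn't match, so the ranking itself could be wrong.

Then I'll examine the vertical pelvis residual, the leftover force needed for balance. I want its highest value below 5% of the highest net external force. A passing root-mean-square could bury a short failure.

The evidence here is thin and inconsistent, so I should test it on this carrier. Before ranking the two, I'll record six-axis handle loads and rerun with those replacing its mass.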